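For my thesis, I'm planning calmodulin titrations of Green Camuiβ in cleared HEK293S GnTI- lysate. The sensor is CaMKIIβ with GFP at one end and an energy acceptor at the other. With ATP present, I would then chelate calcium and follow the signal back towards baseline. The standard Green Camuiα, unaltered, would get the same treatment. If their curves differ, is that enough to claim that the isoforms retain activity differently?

No. In cleared HEK293 lysate, a large fraction of Green Camuiβ runs smaller than the complete CaMKII complex, while Green Camuiα runs at full size. CaMKII retains activity through phosphorylation between adjacent subunits, so your curves could differ for reasons other than isoform biology. Your α sensor needs no new sizing. For β, do the following.

1. Transfect separate wells of 2 million cells with 2 µg of the sensor, singly GFP-tagged β, or GFP-tagged α, which marks full complexes.
2. At 48 hours, sonicate in 250 µl Tris-buffered saline. Spin at 70,000 r.p.m. for 10 minutes in a TLA110 rotor.
3. Load 20 µl of supernatant on a Superose 6 10/300 size-exclusion column at 0.4 ml/min. Use 475 nm excitation and 507 nm emission. Smaller species emerge later.
4. Probe a denaturing gel of supernatant and pellet for GFP, and inspect it first. Deal with any cleavage and repeat.
5. If protein mostly pellets, or both β constructs emerge late, alter the extraction and track untagged β through the fractions with a CaMKII antibody.
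6. If only the full-length sensor is late, try different linkers or tag positions and measure again.
7. When sensor and reference are intact and full size, calibrate using mutants that lack calmodulin binding or the phosphorylation site.

A reader replies, "What actually makes it run small? Would you do anything different if you knew?"

The cause hasn't been pinned down. The tags might hinder assembly, β might give small species in this preparation however it is tagged, or the sensor might be cut. The remedy would differ, which is why new linkers are only something to try. The check is the same in every case, and the gel and reference tell you which remedy to pursue. Run them before you reclone or titrate β.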